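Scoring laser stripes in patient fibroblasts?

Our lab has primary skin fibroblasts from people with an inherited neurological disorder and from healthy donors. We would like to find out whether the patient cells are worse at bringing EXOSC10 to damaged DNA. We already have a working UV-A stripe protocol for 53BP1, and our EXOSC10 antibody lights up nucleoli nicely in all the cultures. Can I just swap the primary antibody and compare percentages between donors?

You will want one extra step, which is to get EXOSC10 out of those nucleoli before making the damage. While it is packed there, stripes are easily overlooked, and healthy donors may look as negative as a patient with a true defect.

Start by giving unirradiated cultures an hour of actinomycin D at concentrations around 40 nM (about 50 ng/mL). That value comes from HeLa cells, so it needs checking in primary cells. Look for the smallest dose that fades the nucleoli and fills the nucleoplasm, and make sure patients and controls reach a similar degree of release. Check that the drug alone leaves background γH2AX low enough for scoring.

Keep the dose in the range that favours RNA polymerase I. Once polymerase II is inhibited too, recruitment suffers in everyone's cells. Ethynyl uridine labelling should still be visible outside nucleoli.

For the comparison, time each dish to get one hour of drug before irradiation, fix 30 minutes afterwards, and count the share of γH2AX stripes containing EXOSC10. Keep an untreated irradiated dish as a reference.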